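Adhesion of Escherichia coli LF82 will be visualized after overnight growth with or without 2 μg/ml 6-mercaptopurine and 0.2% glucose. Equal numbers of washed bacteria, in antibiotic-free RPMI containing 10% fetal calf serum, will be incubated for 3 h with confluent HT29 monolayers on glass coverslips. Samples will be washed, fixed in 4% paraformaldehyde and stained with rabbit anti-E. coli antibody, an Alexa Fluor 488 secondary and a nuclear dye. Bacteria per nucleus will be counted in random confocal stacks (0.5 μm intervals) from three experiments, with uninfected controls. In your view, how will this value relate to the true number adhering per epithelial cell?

I'll first check whether the bacteria will be countable. An HT29 cell exposes roughly 100–200 μm² of surface, while a bacterium covers 1–2 μm². Even ten or twenty per cell would leave most of that surface free. Steps of 0.5 μm against an axial resolution of roughly 0.7 μm should catch every rod, provided each is counted once in three dimensions. Tight clumps would be undercounted, but crowding should become serious only at many tens per cell.

Next I wonder about growth. Allowing for a lag and doubling every 30–45 minutes, three hours could give roughly a tenfold to thirtyfold increase. An assumed inoculum of ten per cell would then reach a few hundred per cell, mostly suspended and washed away. Attached daughters still count as adhering, so growth affects the interpretation of treatment differences more than the accuracy of the count.

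LF82 also invades, but internalised bacteria are usually a small fraction of those associated with the cells. With no permeabilisation step, the antibody should mainly label those outside, which suits this measurement. A confluent layer leaves little bare glass for stray attachment, and one nucleus per cell is a good approximation.

I therefore expect bacteria per nucleus to approximate the true mean number firmly adhering per epithelial cell at three hours, with perhaps a slight undercount where they cluster. It should serve for comparing the pretreatments, bearing in mind that it reflects both initial attachment and subsequent growth.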